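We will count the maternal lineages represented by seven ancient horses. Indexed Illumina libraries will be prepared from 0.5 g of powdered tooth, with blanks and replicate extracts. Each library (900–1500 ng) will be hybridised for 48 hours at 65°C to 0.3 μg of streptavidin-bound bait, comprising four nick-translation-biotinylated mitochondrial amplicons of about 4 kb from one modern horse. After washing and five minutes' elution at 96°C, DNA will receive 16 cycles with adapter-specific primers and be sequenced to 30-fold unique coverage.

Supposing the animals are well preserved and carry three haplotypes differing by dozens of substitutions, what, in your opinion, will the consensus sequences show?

Picture one of your ancient mitochondrial fragments, short, slightly deaminated and already flanked by adapters. Once denatured, it spends two days at 65°C meeting modern bait. Would it be rejected for belonging to another lineage? Dozens of substitutions across about 16.6 kb leave most fragments with no mismatch or just one, and only a few in the control region. Capture would have to fail almost completely to hide a haplotype, whereas this divergence should only dent local coverage. Pairing does not rewrite the fragment, so it passes through the washes with its own sequence.

At 96°C it comes free, along with some bait, potentially in considerable excess. During PCR, our fragment has both primer sites and can double every cycle, while the bait has neither. The fragment's 3′ end is adapter, so it cannot readily extend along bait. A bait strand or unfinished copy could prime a chimera, but bait sequence must acquire both adapters through successive events, competing with abundant primers, before it amplifies exponentially. To change a 30-fold consensus, such products would need to supply around half the unique reads at a diagnostic site. With 16 cycles and well-preserved samples, a small minority is much more plausible.

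The fragment also carries deaminated cytosines from burial, and the hot incubation and elution may add a little damage. These changes read as C-to-T or G-to-A substitutions, mainly near ends, but fall at different positions in different molecules. They should be comfortably outvoted at your depth.

I expect the seven consensus sequences to recover the three true haplotypes, separated by their dozens of substitutions and agreeing between replicate extracts, without convergence on the bait horse. Mask the control-region tandem repeat and any poorly covered stretches, including gaps between amplicons. You should count three maternal lineages, bearing in mind that horses sharing one need not be close relatives.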